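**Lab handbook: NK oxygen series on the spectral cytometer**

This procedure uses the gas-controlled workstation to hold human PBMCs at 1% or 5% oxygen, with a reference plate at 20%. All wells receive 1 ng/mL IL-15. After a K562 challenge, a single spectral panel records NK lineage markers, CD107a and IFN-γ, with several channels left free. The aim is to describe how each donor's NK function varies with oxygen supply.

Most people would first run the whole series for a week to get the widest separation. However, the reference changes during that week. NK cells at 20% divide and make less IFN-γ with successive divisions, whereas those at 1% barely divide. The resulting curve can suggest that low oxygen improves function.

1. **Seed whole PBMCs and schedule the main panel for day 3.** At 1%, both markers should then be suppressed. By day 7, expect similar CD107a and higher IFN-γ relative to the reference. Enriched NK cells show little difference against K562 on either day.
2. **Apply a division dye before seeding.** It uses a spare channel and needs no additional culture.
3. **Pilot days 3 and 7 with a few donors.** The evidence is narrow, day 3 is not a proven optimum, and behavior at 5% must be established locally. The expected pattern also comes from pressurized hypoxic culture, which can increase degranulation.
4. **Challenge for five hours at each plate's own oxygen level.** This avoids reoxygenating the cells during the response. Include wells without targets.
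5. **Normalize within each donor.** Using percentages of positive NK cells, calculate (stimulated − unstimulated at the test level) / (stimulated − unstimulated at 20%). Plot each arm too, because a sinking reference lifts every ratio in the series.
6. **Match division counts wherever low oxygen gives more IFN-γ.** A narrower gap implicates proliferation. Division accounts less well for the CD107a pattern.
7. **Use day 7 for proliferation and target death.** Killing at 1% starts falling by day 3 and stays impaired after degranulation has equalized. Granzyme B staining provides supporting evidence if cells are short.
8. **Repeat the pilot when the system changes.** High-dose IL-15 and feeder expansion preserve more killing in hypoxia. With antibody-coated targets, day 3 degranulation falls even in enriched cells, without a clear IFN-γ deficit.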